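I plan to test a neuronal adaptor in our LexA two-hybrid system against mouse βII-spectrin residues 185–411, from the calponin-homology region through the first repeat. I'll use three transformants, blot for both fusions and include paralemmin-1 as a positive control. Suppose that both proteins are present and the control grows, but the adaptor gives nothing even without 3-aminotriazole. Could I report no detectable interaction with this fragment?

Negative results from this region do invite a question, because a segment retained in a prey can silence a site elsewhere in it. Spectrin preys containing the whole second calponin-homology domain can make a strong partner look nearly inactive, probably because that domain's first helix masks binding.

For that to happen, the helix must be in the construct. It lies within residues 169–184, and yours begins at 185, so it cannot explain your blank plate. The paralemmin-1 control would also show that the prey can report binding. You need no further trimming on this account. Run the experiment as planned and, if it comes out that way, report that the adaptor shows no detectable two-hybrid interaction with residues 185–411.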